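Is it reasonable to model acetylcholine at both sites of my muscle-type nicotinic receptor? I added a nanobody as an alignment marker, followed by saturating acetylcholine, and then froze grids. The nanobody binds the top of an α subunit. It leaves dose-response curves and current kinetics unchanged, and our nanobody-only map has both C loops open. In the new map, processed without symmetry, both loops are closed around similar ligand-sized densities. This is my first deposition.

Yes, model both. Adding a binder first is a concern when it potentiates the receptor, since favoring the agonist-bound shape may close a contacted subunit's pocket from afar and keep later agonist outside. Yours is functionally silent, and the lids remain open with it alone, so acetylcholine had its usual access. The two similar densities are just what you would expect from saturation. Fit each ligand to its own density and run your standard refinement and validation. You do not need to remake the sample in a different order.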